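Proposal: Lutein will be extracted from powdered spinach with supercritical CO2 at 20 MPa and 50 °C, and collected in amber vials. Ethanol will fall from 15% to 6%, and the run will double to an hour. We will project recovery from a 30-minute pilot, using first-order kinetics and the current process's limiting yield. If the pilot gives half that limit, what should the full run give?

Review: The projection stipulates where the curve ends without testing it. Errors in a stipulated part of a model migrate into the fitted parts. Cell biologists who lock in an approximate family tree, for example, can greatly overestimate growth, possibly because division times shift to accommodate misplaced cells.

Your locked limit leaves the rate to explain the entire deficit, and so predicts 75%. Yet the same pilot result could come from an extraction that is almost over. You would then obtain about 55%, having doubled your CO2 use for little return.

A weaker fluid can lower the limiting yield as well as the speed. It can also go on extracting until it nearly matches the stronger one. Published outcomes are inconsistent, so a low ceiling in spinach remains a possibility to check. Please collect timed fractions for at least 60 minutes under both conditions, keep yields in mass per gram, and estimate a limit and a rate for each. Quote the one-hour recovery from the 6% curve itself.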